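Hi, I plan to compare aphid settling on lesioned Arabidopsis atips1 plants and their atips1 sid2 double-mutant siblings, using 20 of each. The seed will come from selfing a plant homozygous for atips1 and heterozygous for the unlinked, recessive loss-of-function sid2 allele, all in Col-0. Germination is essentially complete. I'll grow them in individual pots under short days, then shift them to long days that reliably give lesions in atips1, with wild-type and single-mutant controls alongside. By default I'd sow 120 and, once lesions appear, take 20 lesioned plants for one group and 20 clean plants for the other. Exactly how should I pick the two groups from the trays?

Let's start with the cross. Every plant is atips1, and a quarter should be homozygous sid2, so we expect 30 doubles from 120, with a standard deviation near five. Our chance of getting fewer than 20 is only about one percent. The same arithmetic gives 30 plants with two working SID2 copies and 60 with one. Which pile will those 60 land in? They outnumber the doubles two to one, so the clean group depends heavily on the answer. Calling sid2 recessive suggests the lesioned pile, though dominance can differ between traits and backgrounds, and the facts given take us no further. What guides us is limited experimental evidence rather than deduction: atips1 plants heterozygous for sid2 can stay as clean as the double mutants. We can check this by counting once the atips1 controls are clearly lesioned, when we'd see roughly three clean siblings for each lesioned one. Picking 20 clean plants blind would then give us only about seven true doubles.

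Let's keep the sowing at 120 and run a SID2 genotyping PCR on the family before any aphids go on, with identical tissue samples from both classes. One group is a random 20 of the verified sid2 homozygotes. The other is a random 20 of the approximately 30 lesioned plants, which we expect to carry no sid2 allele.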